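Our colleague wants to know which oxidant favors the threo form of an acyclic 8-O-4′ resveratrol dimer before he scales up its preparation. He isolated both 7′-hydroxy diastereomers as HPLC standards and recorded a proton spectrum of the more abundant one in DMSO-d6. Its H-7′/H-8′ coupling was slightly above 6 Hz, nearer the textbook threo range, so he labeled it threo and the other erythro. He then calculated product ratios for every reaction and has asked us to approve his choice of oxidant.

The choice cannot be approved yet, because swapped standards would invert every ratio. Had he measured the second standard, he would have seen practically the same coupling. In DMSO-d6, erythro dimers of this class lie 2–3 Hz above the textbook value and coincide with threo, probably because bond rotation averages the coupling. Adding ROESY or making a 7′-ether will not help, since neither couplings nor ROE correlations distinguish the alcohols or their ethers.

He should record carbon spectra of both standards under matching conditions and locate C-7′ and C-8′ through HSQC and HMBC. The standard in which both resonate about 0.5–1 ppm higher takes the provisional threo label. Any literature values he consults must come from the same solvent.

Because that margin is small, he should then measure each H-8′ doublet in acetone-d6, expecting roughly 7 Hz for threo and about 1 Hz less for erythro. These criteria rest on limited NMR precedent rather than crystallography. If they agree, he can relabel the peaks as needed and choose his oxidant. Otherwise, the selectivities remain tentative.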